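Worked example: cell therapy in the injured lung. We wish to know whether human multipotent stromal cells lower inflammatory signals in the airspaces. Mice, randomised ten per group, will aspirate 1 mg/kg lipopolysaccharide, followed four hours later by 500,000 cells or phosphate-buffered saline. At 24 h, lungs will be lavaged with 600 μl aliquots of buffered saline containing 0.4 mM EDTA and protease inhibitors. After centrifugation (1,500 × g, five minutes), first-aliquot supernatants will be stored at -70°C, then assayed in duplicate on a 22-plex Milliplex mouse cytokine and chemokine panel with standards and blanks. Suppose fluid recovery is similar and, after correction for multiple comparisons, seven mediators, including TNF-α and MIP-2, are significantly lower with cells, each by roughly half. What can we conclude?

Your comparison depends on a given amount of cytokine reading the same in both groups, so it is worth asking what else differs between them. Dilution is one candidate, but with equal instilled volumes and similar recovery, there is little room for a twofold difference.

The fluid's composition could also differ. Lavage is not the same matrix as the standards, and that error cancels only if it is alike in both groups. If the cells reduce vascular leak, treated samples will contain less plasma protein. However, both sets are heavily diluted in the same buffer, and any extra interference in the leakier controls would more likely suppress their readings, shrinking your difference. It is an unlikely source of a halving across seven assays.

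Only treated mice contain human proteins, which a mouse panel may detect poorly or unevenly. Cross-reaction would generally add signal in that group. To lower it by half, human products would have to block several independent antibody pairs substantially, which is implausible at the concentrations expected in lavage.

You can conclude that giving the cells four hours after lipopolysaccharide lowered the airspace concentrations of seven mouse inflammatory mediators, including TNF-α and MIP-2, by roughly half at 24 h compared with saline. That answers your question in this model. Whether it reflects less production or faster removal, requires living stromal cells, or improves lung function would take separate experiments.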